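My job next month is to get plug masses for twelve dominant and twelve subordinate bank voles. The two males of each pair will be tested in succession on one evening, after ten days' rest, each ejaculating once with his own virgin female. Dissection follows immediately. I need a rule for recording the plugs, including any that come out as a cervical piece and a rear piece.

Two males and two pieces make me pause over ownership. When rivals' deposits share a tract, they can stick together and separate somewhere new, so that the cervical piece contains both males' material and the rear one shortchanges the second male.

But these males follow each other only on the timetable. Each female has one partner and no earlier mating, so every fragment in her comes from him, wherever the plug breaks. Direct weighing is valid.

I'll collect all the pieces, blot them consistently, and enter their summed mass under that male. Then I'll compare dominant and subordinate values within pairs.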